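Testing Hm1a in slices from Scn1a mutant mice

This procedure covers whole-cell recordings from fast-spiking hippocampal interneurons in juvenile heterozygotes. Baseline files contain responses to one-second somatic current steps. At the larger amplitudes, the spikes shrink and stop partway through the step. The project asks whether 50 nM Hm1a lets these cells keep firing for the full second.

Step firing rates can stay constant while a drug increases spiking to synaptic input. Detecting that effect in wild-type pyramidal cells or oriens interneurons calls for a fixed shock initially giving 50% firing. Here, sustained firing itself fails, and steps measure that directly.

1. Keep the baseline amplitudes, because they already expose the collapse.
2. Apply Hm1a and repeat from the same membrane potential, so the drive is comparable.
3. Compare spike counts and last-spike times with time-matched vehicle recordings, because recovery should prolong firing beyond any drift.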